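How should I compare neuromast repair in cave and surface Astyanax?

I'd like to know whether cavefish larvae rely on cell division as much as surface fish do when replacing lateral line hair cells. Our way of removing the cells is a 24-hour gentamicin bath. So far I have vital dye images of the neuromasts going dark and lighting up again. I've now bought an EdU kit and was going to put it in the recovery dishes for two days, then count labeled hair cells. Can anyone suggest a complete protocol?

Best answer: Put the EdU in the gentamicin bath and keep the recovery dishes plain.

Repair begins when hair cells start dying. In zebrafish, proliferation peaks roughly 12 to 21 hours after acute injury, and at that point your fish would still be in the drug. A precursor that has finished copying its DNA before meeting EdU can yield unlabeled hair cells. Undamaged fish keep taking up label as they grow, so the injured and control groups can look alike even when repair depends heavily on division.

This warning rests on one qualitative zebrafish report, and the explanation is inferred from timing. Division may well continue after the rinse, so check the window in your species.

1. Pilot EdU during the bath, after it and across both periods in each morph. Give every schedule an undamaged control, and fix them all at the same age.
2. Unless the pilot says otherwise, give both compounds together for the full 24 hours. The zebrafish amounts, 200 µM gentamicin and 500 µM EdU at 4 days post fertilization, are a starting point. Control siblings receive EdU alone.
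3. Rinse, and fix some fish from each group immediately to count remaining hair cells.
4. Keep the others in plain medium for 48 hours. Fix and stain for EdU, nuclei and a hair cell marker that works in Astyanax.
5. Count double-positive cells through confocal stacks of corresponding neuromasts, and average within each fish.
6. Calculate replacement separately as the final hair cell count minus that group's mean at the rinse.

Make sure injury raises labeling in surface fish before comparing morphs. If cells return without extra label, question the window first. Report starting hair cell numbers too, since neuromasts tend to regrow to their original size. If one morph has fewer labeled cells, compare one-day and two-day chases and stain for cleaved caspase-3, because a widening gap could mean that new cells are dying.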